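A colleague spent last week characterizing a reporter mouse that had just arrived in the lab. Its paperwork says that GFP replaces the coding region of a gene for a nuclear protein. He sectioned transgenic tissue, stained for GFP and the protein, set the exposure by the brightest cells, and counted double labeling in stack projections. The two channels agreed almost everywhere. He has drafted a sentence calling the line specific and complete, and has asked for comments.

Accepting that sentence could mean crediting the reporter for matching itself. Despite their paperwork, constructs can keep native codons in frame with GFP, and the antibody may recognize the product. Misplaced GFP cells would then look correct. His exposure could also hide dimmer native cells lacking GFP, exaggerating completeness.

I would ask him to stain nontransgenic tissue in parallel and inspect single planes, at higher gain too. Does the supposedly nuclear protein fill the cytoplasm only in green cells? He should also sequence a genomic PCR product running from the 5′ untranslated region into GFP and check its translation against the immunogen. Any fusion should be expressed in other cells and stained, with plain GFP as a control.

If the reporter has no epitopes and staining looks normal, ordinary counting in single planes will do. If the fusion stains, he needs a separate cell-type marker, paired with the native protein in nontransgenics and with GFP in age-matched transgenics. He should compare the share of labeled cells carrying the marker, and the share of marker cells labeled, across a developmental change. Agreement would justify a claim about populations only.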